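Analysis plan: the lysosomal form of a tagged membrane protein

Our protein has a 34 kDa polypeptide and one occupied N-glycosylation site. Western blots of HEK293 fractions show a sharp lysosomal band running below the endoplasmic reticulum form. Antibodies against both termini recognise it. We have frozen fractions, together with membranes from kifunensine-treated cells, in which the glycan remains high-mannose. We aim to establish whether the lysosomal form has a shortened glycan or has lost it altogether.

The usual first move would be to add PNGase F to the lysosomal fraction and call an unmoved band unglycosylated. That result would be ambiguous, because a small loss may go unresolved and a lone GlcNAc resists the enzyme. Our interpretation will instead depend on whether the gel separates standards carrying one sugar and none.

1. We will denature the kifunensine membranes in 1% SDS at room temperature to limit aggregation, then make three aliquots.

2. One will remain untreated. The second will receive Endo H, which leaves one GlcNAc. The third will receive nonionic detergent, to relieve SDS inhibition, followed by PNGase F, which removes the entire glycan. Both reactions will go to completion.

3. We will run those aliquots in that order, with the lysosomal fraction immediately after the PNGase F lane. Loads will be adjusted until bands are narrow and comparably dark.

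4. Before scoring the unknown, we will require a reproducible gap between the two digests. We expect a clear drop from untreated to Endo H, representing about 1–1.7 kDa, and possibly a slight further drop to PNGase F. That last 0.2 kDa can be visible at this protein size because migration depends on more than mass. Support for this is sparse and qualitative, so if repeat gels show no gap, we will report that blotting cannot settle the question.

5. If the standards separate, a lysosomal band level with the PNGase F product will be scored as supporting complete glycan loss. One slightly above it will be scored as suggesting residual sugar.

6. We will also treat the lysosomal fraction with PNGase F. A shift will confirm remaining N-glycan, while no shift will be inconclusive alone.

Our report will note that PNGase F converts the glycosylated asparagine to aspartate, which may itself alter mobility. Any claim about which sugars remain will require mass spectrometry.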